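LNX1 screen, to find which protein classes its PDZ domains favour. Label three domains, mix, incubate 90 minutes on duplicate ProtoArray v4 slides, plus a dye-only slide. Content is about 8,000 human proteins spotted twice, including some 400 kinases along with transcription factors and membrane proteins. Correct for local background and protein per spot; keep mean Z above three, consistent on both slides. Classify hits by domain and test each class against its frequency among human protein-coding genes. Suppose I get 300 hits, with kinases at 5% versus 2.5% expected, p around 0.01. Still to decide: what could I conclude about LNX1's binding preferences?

The expected figure needs checking first. Hits can only come from proteins printed on the slide, and the slide is not a random sample of the genome. About 400 of its 8,000 proteins are kinases, which is 5%, or twice the genomic frequency used in the test.

Drawing 300 proteins at random from this array would give about 15 kinases, with a standard deviation of roughly 4. The observed 5% of 300 is also 15. Enrichment against the array is therefore 1.0-fold, with a one-sided p of roughly 0.5. The array's composition accounts for the entire apparent doubling, and the p of 0.01 reflects the manufacturer's choice of content.

Duplicate slides, the dye-only control and correction for protein per spot all make individual hits more believable. None of them fixes this, because the error enters afterwards, in the choice of reference set.

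No new experiment is needed. Redo the analysis using as background the proteins that were printed and passed the same quality filters as the hits. Collapse duplicate spots and isoforms to one entry per gene in both lists, annotate both identically, and use Fisher's exact test for each class, correcting for the number of classes tested. Transcription factors, membrane proteins and every domain family need the same treatment, since their representation may also differ from the genome's. Any preference that survives would belong to the three pooled domains together.

The screen would give 300 candidate binders of the LNX1 PDZ domains, including about 15 kinases that can be followed up individually. It would give no evidence that LNX1 favours kinases, which appear among the hits just as often as they appear on the slide.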